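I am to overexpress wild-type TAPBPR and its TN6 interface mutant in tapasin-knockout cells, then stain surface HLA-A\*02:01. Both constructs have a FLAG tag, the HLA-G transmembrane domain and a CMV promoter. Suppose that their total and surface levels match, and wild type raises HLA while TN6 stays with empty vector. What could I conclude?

I am relying on something disabled to give nothing, and such baselines often leak. The supposedly silent Ai65F mouse reporter labels some blood vessels without its activating recombinase, for reasons unknown.

TN6 can mislead too. Although it fails to bind folded MHC-I, it rescues when its native anchor and tail keep it in the ER and Golgi, probably by chaperoning nascent molecules. My constructs, however, have the HLA-G anchor, which lets them reach the surface. With this allotype, that is precisely the format in which rescue is TN6-sensitive.

I can keep TN6 as my negative control and read the result normally: rescue depends on engaging folded MHC-I, and is a useful proxy for editing.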